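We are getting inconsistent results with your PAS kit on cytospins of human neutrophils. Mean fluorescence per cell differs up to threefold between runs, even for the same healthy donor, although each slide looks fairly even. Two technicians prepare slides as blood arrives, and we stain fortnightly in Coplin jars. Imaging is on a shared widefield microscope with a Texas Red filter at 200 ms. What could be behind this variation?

The likeliest cause is variation in how slides are handled before staining. Neutrophils consume glycogen while blood or isolated cells wait, and your slides then spend anywhere up to two weeks in storage. Have both technicians use the same interval from draw to fixation, ideally under two hours, with identical drying and fixation, such as 10 minutes in fresh absolute methanol. Store slides sealed with desiccant at −20°C and warm them before opening.

Next is reagent ageing, particularly if solutions stay in the Coplin jars between runs. Use fresh portions of periodic acid and Schiff each time, at room temperature, and time the washes as well as the staining.

The microscope could also contribute, because 200 ms doesn't guarantee equal illumination. Fix lamp power, gain, binning and objective, and image a fluorescent reference slide every session.

The quickest check is to reimage bright and dim runs in one sitting. If the gap disappears, suspect the microscope. If it remains, plot intensity against slide age, technician and processing delay. Differences within a staining run implicate preparation, whereas whole runs shifting together implicate reagents.

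For future runs, bank cytospins from a single draw and include two each time, one digested with amylase to establish the non-glycogen background. If some drift persists, normalise to that reference and stain samples you need to compare together.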